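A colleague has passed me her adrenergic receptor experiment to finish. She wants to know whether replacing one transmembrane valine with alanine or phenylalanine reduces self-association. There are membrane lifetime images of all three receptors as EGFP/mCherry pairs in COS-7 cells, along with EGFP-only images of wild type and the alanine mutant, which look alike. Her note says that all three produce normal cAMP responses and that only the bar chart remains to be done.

The phenylalanine mutant has never been measured without its acceptor. Agreement between the other two baselines does not cover it, because one replacement at a position can leave the donor lifetime untouched while another moves it by the size of a full FRET response. Normal cAMP signaling cannot settle that, and there is no known rule for predicting it.

If I borrowed the wild-type value and the true baseline were longer, I could draw an empty bar for a receptor that associates perfectly well.

So I will book one session for six transfections, each receptor with and without its mCherry partner, and add a membrane crowding control. I will look at the three EGFP-only lifetimes before anything else. An outlier gets its construct checked and its spectrum recorded, and a spectral change means reviewing crosstalk, detection corrections and the Förster radius.

Each bar will then be 1 − τDA/τD, from that receptor's own amplitude-weighted paired and donor-only lifetimes, at matched acceptor expression. The chart can wait for those data.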